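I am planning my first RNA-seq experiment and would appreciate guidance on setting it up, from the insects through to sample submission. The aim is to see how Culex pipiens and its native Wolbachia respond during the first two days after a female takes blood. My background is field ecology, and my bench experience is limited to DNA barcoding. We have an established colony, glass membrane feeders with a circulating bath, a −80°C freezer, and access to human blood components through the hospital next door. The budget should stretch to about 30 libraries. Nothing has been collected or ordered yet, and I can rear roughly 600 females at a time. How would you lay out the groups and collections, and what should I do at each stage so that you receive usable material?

I'd compare blood-fed and sugar-fed females at 6, 24 and 48 hours, with five independently reared batches, giving 30 libraries. Request mosquito and bacterial rRNA depletion, because poly(A) selection loses Wolbachia.

Use mated, week-old females, removing sugar from both groups overnight. Feed at dusk at 37°C, using fresh washed red cells 1:1 with one lot of serum, plus 1 mM ATP. Ask the hospital for fresh or promptly frozen serum without heat inactivation. Heating disables some blood components and may mask mosquito and Wolbachia responses, though this is uncertain in Culex. Rehearse first, since pipiens can be reluctant. Keep only engorged females and restore sugar.

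For each sample, pool ten abdomens, or ovaries for richer Wolbachia signal. Freeze immediately at −80°C, with spares. Extract in mixed batches using TRIzol, column cleanup and DNase, then ship about 500 ng on dry ice.

Pilot two libraries to set depth, budgeting 50 to 100 million read pairs each.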